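Watch the edited fraction fall after a gene editor is delivered with polyethylenimine, and you might decide that the edit is harmful. It can be quite harmless. The edited cells probably took up the most toxic reagent, and their neighbours outgrow them. Whenever an alteration comes with a cost, expansion can dilute it.

Now let's try a problem from bone biology.

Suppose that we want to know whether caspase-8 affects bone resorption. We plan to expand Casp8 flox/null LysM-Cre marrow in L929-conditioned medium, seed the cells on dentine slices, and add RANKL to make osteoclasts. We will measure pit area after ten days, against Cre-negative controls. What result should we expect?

Notice that a costly change comes first, and many divisions follow before the measurement. Cells spared the change can gain ground throughout. Progenitors that lose caspase-8 correspond to the heavily transfected cells, and those that escape Cre correspond to their neighbours. With just one allele to excise, loss may come while progenitors still depend on the protein. I would therefore suspect near-normal pits, made by cells that retain caspase-8, whatever its true role.

Here the lost gene is itself the burden, so gentler delivery is no answer. For macrophages, Casp8 flox/flox LysM-Cre marrow in 100 ng/mL recombinant M-CSF can give deleted cells without necroptosis rescue, possibly because two excisions take longer. Genotype and medium haven't been disentangled, results vary among labs, and osteoclasts are an extrapolation. So pilot both changes together, with Cre-negative flox/flox littermates, and confirm deletion by PCR and immunoblot before adding RANKL and again in the finished osteoclasts.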